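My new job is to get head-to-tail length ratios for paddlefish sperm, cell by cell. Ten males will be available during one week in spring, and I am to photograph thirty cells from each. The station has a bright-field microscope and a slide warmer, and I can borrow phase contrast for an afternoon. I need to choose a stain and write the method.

Both halves of this ratio will come from a cell that I have treated to make it visible. A ratio cancels an error that scales both halves equally, but it offers no protection when a treatment enlarges one part or hides the end of the other.

A swollen head or an unseen tail tip could each push my ratio upwards. Both are real problems in a relative, the Russian sturgeon, whose sperm heads swell in plain eosin and, even after fixation, in Diff-Quik. None of the timings tried gives a clear tail with an undistorted head. With the cause unknown, that is grounds for checking paddlefish, though no proof about them.

Spermac is my first candidate, since its sturgeon measurements sit near electron microscopy values. I'll fix for 5 minutes, dry for 15 at 37 °C, then give A, B and C a minute each, washing after every one. I'll spend the borrowed afternoon measuring unstained cells from the first males, and adopt the stain only if head dimensions agree and it shows the tails in full.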